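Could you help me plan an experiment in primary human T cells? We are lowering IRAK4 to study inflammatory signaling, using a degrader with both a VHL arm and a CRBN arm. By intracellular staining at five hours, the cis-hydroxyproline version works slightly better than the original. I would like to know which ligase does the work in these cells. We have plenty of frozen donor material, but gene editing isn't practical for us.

Your best route is to keep the original degrader and block each ligase in turn. The staining leaves VHL's role open, because the cis compound may accumulate more readily and win through CRBN even if the original relies heavily on VHL.

First, split each donor's cells into vehicle, 20 µM VH298 and 20 µM pomalidomide pretreatments, then titrate the original across all three. Include blocker-only wells. Confirm that VH298 stops a VHL-only degrader and pomalidomide stops a CRBN-only degrader, since an incomplete block would understate a contribution. Spend most of your effort here.

Second, titrate the cis compound under VHL blockade too. With only CRBN available, a well-matched pair should give the same curve. If the cis compound is stronger, it has an edge unrelated to VHL.

Third, look for the source of that edge with CRBN NanoBRET in intact and lysed cells, sampling on either side of five hours. Work out R = IC50(live)/IC50(lysed) for each molecule. If lysed values match and the cis compound has the lower R, more of it is probably available inside. You may need a transfectable T-cell line, which gives only indirect evidence about donor cells. This exposure effect is sparsely documented, so don't assume its direction.

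Fourth, follow IRAK4 over time under each pretreatment. Fit the remaining fraction to F(t) = 1 − Dmax × (1 − exp(−λt)), with Dmax as depth and λ as rate. Find where λ levels off with dose, leaving out high doses where degradation weakens. If the two blocked plateaus add up to the vehicle plateau, the rate surviving pomalidomide approximates VHL's portion. If VH298 alters neither speed nor potency, VHL offers no detectable benefit here.

Finally, check that IRAK4 is spared by the cis compound under pomalidomide, the N-methyl glutarimide analog under VH298, and the doubly inactive analog throughout. Proliferation cannot replace these protein measurements, because target inhibition may affect it too.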